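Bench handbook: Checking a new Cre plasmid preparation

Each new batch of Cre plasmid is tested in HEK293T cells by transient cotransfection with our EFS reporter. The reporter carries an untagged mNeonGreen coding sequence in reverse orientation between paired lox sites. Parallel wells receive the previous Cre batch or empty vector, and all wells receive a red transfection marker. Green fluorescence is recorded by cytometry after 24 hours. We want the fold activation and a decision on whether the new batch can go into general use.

Keep the EFS reporter and use the ordinary comparison. Promoter strength needs special attention when a reporter is made continuously and must be destroyed to stay dark, as with tDeg fusions lacking Pepper. There, EFS can apparently outrun degradation and light up the negative control. This reporter is off because its coding sequence faces backward, so its darkness does not depend on protein disposal and a promoter comparison is unnecessary.

1. Gate live, single, red cells identically across wells, so that differences in transfection efficiency have less influence.
2. Set the green threshold using the empty-vector wells, which capture autofluorescence and any spontaneously recombined plasmid.
3. Divide mean green fluorescence with Cre by the empty-vector mean to obtain fold activation. Note whether autofluorescence was subtracted, since that increases the value.
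4. Compare both batches at the same nonsaturating DNA dose, because excess Cre could conceal a weak preparation.
5. Release the new batch if its activation and percentage of green cells match the previous batch within normal replicate variation.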